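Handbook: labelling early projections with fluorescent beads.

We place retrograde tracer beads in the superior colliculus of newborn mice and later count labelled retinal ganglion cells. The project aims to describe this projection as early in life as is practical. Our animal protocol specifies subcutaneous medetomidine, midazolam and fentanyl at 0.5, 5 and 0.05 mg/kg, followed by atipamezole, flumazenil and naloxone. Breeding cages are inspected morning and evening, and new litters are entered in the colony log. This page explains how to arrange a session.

1. Schedule tracing for 48-72 hours after the last pup arrives. Younger mice should be expected to die after this anaesthetic even when it is reversed, and one-day-olds are no safer than newborns. Using a harmless tracer does not remove that danger.
2. When delivery falls between inspections, start the clock at the later one. Aim for 54-60 hours, because the boundary is approximate and rests on little evidence.
3. Pass over litters that are already losing pups, since they may fail regardless of treatment.
4. Agree doses and pain relief with the veterinarian, because naloxone cancels fentanyl's analgesia. Give the antagonists within 30 minutes of induction.
5. Keep pups warm and inspect breathing, colour and milk spots repeatedly for 24 hours, including overnight, then daily. Prompt waking does not establish safety, as death can come 12-24 hours later.
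6. Begin with a few pups and follow them beside untreated littermates for at least a day. This exposes delayed losses before more animals are committed.
7. Seek approval for another anaesthetic if earlier labelling is essential. Neither smaller doses nor extra nursing is known to protect younger pups.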